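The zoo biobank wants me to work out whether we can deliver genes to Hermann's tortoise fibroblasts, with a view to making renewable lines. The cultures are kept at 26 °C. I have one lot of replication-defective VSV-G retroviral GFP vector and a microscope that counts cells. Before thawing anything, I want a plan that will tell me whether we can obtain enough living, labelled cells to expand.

My first impulse is to do everything at 26 °C, but a low count would then leave me blaming a vector that may be fine. Loggerhead skin fibroblasts also grow at 26 °C and transduce poorly there, whereas infection at 37 °C reaches about a third. That knowledge belongs to loggerheads. For tortoise cells, I have to find out both whether heat helps and whether they withstand it.

1. I'll seed three plates equally, leaving space for division. Each gets three wells for vector and three without, so I can see background fluorescence and the effect of heat alone.

2. In the biosafety level 2 cabinet, I'll dispense the same dose from a single pool of vector. Otherwise, a difference between aliquots could pass for a temperature effect.

3. I'll incubate one plate at 26 °C, one at 30 °C and one at 37 °C, all for 16 hours. This is the heart of the experiment. The middle setting gives me an option if the highest is too harsh.

4. I'll renew the medium and keep every plate at 26 °C for a week, allowing time for expression and for delayed damage to appear.

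5. I'll count live fluorescent cells per well. A percentage alone could flatter a plate on which most cells had died.

6. I'll check that the labelled cells are multiplying, and compare the warmed control wells with those that stayed cool.

A higher count after warming will tell me that it helps, without telling me the mechanism. If all three plates are poor, I have no verdict on temperature and will check the titre and whether the cells were dividing.

If 26 °C does at least as well, or already supplies all we need, I'll stay there. If a warmer night gives more live green cells and they resume division, I'll infect at the best temperature and continue growing them at 26 °C.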